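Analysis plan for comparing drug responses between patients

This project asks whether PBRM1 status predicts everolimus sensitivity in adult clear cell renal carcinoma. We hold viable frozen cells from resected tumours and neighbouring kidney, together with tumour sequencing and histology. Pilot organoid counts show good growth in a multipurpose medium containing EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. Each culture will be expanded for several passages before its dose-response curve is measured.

The comparison is meaningful only if the dosed cells are cancer cells. R-spondin1 and A83-01 promote normal kidney growth, so expansion in the pilot medium could leave a supposedly PBRM1-mutant culture largely normal. We will therefore settle the medium first.

First, derivations will restart without those two factors, and without noggin or FGF10. We will use Advanced DMEM/F12 with B27 and customary starting amounts of EGF (50 ng/mL), N-acetylcysteine (1.25 mM), nicotinamide (10 mM) and SB202190 (10 µM). EGF stays because most of these cancers require it, whatever their VHL status suggests. Y-27632 (10 µM) will cover dissociation and the first week. Each 40 µL dome will hold about 20,000 cells in more than 75% Matrigel.

Second, we will measure dependence directly. Equal cell numbers from several tumours and their neighbouring kidney will receive either fully supplemented medium or that medium minus one factor. Day 14 counts will be divided by each sample's fully supplemented count. We will discard factors whose absence leaves tumour values around one, above all where normal values drop, provided morphology is preserved.

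Third, the resulting recipe must sustain several passages, since individually dispensable factors may not be dispensable together. We anticipate splitting 1:2 to 1:3 every two to three weeks.

Fourth, each line must match its source tumour in histology, mutations and copy number before dosing. Fading 3p loss or a shrinking VHL mutant allele fraction will prompt rederivation or exclusion. This check matters because the medium's advantage in mixed cultures has not been quantified.

Finally, verified lines will be dosed in the same medium, with viability normalised to vehicle wells. We will compare the area under the dose-response curve between PBRM1 groups, using one value per patient, and report the difference with its confidence interval. Failed and excluded lines will be listed by genotype, because uneven losses could bias the answer.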